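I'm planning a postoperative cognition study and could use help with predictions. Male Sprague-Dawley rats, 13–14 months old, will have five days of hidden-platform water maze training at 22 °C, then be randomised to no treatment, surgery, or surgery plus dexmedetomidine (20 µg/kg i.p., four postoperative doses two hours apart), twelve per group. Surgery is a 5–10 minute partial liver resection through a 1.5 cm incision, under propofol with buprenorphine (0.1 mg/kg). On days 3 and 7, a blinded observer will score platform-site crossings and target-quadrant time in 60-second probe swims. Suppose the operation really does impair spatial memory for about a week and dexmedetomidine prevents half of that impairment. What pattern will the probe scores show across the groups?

Rats that remember the platform's position concentrate their search there, increasing both crossings and target-quadrant time. Slower swimming could also reduce crossings, so I would consider whether the animals will still be sedated or physically limited when tested.

That is unlikely to matter here. Propofol and dexmedetomidine wear off within hours, and buprenorphine well before day 3. After a brief operation through a small incision, rats should swim competently for 60 seconds by then. Both operated groups also have the same wound, and quadrant time depends little on modest speed differences.

On day 3, expect untreated controls to score highest on both measures, surgery-only rats lowest, and dexmedetomidine-treated rats roughly halfway between. Controls should spend well over the chance level of 15 seconds in the target quadrant, with surgery-only rats closer to it. With twelve per group, the half-sized treatment effect may miss significance, particularly for crossings. On day 7, expect smaller gaps as the impairment fades and the controls' preference weakens, but the same order: control, then surgery plus dexmedetomidine, then surgery alone.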